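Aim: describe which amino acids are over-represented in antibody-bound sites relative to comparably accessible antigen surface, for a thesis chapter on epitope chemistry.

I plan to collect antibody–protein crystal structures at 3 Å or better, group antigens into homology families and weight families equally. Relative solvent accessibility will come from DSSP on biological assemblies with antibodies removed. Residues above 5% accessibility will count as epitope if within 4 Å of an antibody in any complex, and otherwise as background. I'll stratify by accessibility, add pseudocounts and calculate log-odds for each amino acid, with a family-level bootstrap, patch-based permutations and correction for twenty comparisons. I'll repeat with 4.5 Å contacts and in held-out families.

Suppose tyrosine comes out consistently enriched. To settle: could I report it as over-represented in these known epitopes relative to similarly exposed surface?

The proposed claim is descriptive, so the issue is whether anything in the comparison could create tyrosine enrichment artificially. Exposure is the obvious candidate, because antibodies touch accessible residues and amino acids differ in their typical burial. Calculating accessibility without antibodies and stratifying by it addresses this directly. Using biological assemblies also keeps buried subunit interfaces out of the background.

Redundancy could let a few heavily studied antigens dominate, but equal family weights, the family bootstrap and held-out families guard against that. Epitope residues occur in clusters and are not independent observations, which the patch permutations accommodate. The abundance of tyrosine in antibody binding loops does not contaminate the counts, since only antigen residues are scored.

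Side-chain size deserves more thought. At equal relative accessibility, tyrosine exposes more area than a small residue and has more opportunities to fall within 4 Å of an antibody. That could contribute to enrichment, and repeating at 4.5 Å would not remove it. However, it would help explain why tyrosine residues are contacted more often without making the observation false. It would threaten a claim about preference per unit area or binding energy, neither of which is proposed.

The background will also contain epitopes that nobody has yet crystallized. If these resemble the known sites, their inclusion would tend to weaken the contrast. Crystallized complexes are a selected sample as well, but restricting the statement to these known epitopes respects that limit. Binding may shift some side chains, although such changes are unlikely to overturn a result that holds across accessibility strata and families.

The analysis should go ahead as planned. If tyrosine is consistently enriched after the stated correction and checks, it can be reported with good confidence as over-represented in these known epitopes relative to surface of similar relative accessibility. The risk that this wording would mislead is low.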